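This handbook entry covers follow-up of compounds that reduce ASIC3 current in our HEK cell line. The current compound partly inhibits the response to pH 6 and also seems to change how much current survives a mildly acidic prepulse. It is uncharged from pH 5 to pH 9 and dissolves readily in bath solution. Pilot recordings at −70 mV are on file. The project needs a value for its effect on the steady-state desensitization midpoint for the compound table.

1. Use the standard −70 mV protocol. Extra voltages matter for charged blockers such as amiloride, whose desensitization shift fades as depolarization relieves block. This compound has no net charge for the field to expel, so that concern does not apply.

2. From pH 8, condition for 20 seconds at each pH, then test at pH 6. Interleave compound and vehicle conditioning, because midpoints vary between batches.

3. Fit both curves with free Hill slopes, since steepness may change. Report the midpoint difference with its voltage and calcium concentration, so that entries can be compared.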